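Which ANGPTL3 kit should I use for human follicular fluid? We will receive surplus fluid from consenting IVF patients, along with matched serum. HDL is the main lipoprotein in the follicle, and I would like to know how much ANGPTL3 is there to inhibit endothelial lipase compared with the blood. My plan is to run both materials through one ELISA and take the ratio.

Measure trimers in both materials by using the same monoclonal to capture and detect. Pair biotinylated 1G12 with ruthenium-labelled 1G12 on streptavidin Meso Scale Discovery plates, and calibrate with verified trimer. A monomer offers only one epitope, so it barely registers.

This matters because inhibition in vitro depends on trimers, while healthy human serum is dominated by full-length monomer that is likely inactive. An ordinary kit counts both. The gap is established in healthy serum, and the proportions in follicular fluid or hormone-treated patients could differ, distorting your ratio.

Check the assay in each material. Add wild-type trimer to one aliquot and monomeric L124A to another, then separate by size. Total ANGPTL3 should rise in different peaks, with a clear same-antibody increase only for wild type. Fix the reagents if that fails.

Standardise fasting and measure ANGPTL3/8 separately, as it inhibits about as strongly as trimer. Finally, compare your kit with the trimer assay on unspiked fluid and serum, using one trimer calibrator. Keep it if they agree in both, and otherwise calculate your ratio from trimers.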